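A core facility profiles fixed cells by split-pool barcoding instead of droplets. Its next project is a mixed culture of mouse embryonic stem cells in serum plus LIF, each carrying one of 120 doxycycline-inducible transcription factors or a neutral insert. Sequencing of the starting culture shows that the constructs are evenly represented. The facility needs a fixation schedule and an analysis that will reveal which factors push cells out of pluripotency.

The schedule follows from how cells reach the sample. Suppose controls multiply as exp(rt), while cells expressing a factor multiply as exp((r − Δr)t). Dividing gives that factor's relative representation, exp(−Δr × t). Barcoding chemistry never enters this expression, because the loss happens in the dish.

Potent factors have a large Δr, since the cells they differentiate divide more slowly and die more often. A deficit of one doubling daily turns an expected 120 profiled cells into 60 after one day and 15 after three. Yet these factors have already reshaped transcription by 12–24 hours. Further waiting therefore costs the most statistical power for the best candidates.

So fix the main sample about 24 hours after induction. An optional 72-hour sample can add slow factors, but should never cancel early hits.

Omit the screened genes, compute about 50 principal components, and standardize each cell's distance from the control centroid against the controls' distances. Call hits by Mann–Whitney test at adjusted P < 0.01, reporting cell counts. Evidence for this timing is limited, so check it beforehand with individually induced factors.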